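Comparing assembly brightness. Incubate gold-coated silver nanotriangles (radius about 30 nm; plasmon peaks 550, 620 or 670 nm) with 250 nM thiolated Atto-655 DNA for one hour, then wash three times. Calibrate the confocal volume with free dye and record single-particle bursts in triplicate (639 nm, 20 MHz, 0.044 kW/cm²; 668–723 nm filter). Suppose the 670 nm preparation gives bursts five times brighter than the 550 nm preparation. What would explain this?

Let's put everything on one wavelength axis. We excite at 639 nm, Atto-655 absorbs near 660 nm, and we collect at 668–723 nm. The 670 nm plasmon overlaps all three, so it can strengthen the local excitation field and help the dye radiate. The 550 nm plasmon reaches them only with its tail.

Could we be seeing the metal itself, whose luminescence and scattering also rise on resonance? Roughly, a resonant particle absorbs a few hundred thousand times more light than one dye, but emits with a yield of only one to ten per million, against about 0.3 for the dye. That gives us around one to ten dyes' worth of light. Scatter through a filter blocking at optical density six adds about one more. A particle this size can plausibly carry hundreds of strands, so we would need very poor labelling or severe quenching for these backgrounds to dominate. Undyed particles would show us that floor directly.

Could the 670 nm particles simply carry more dye? To explain the whole result, we would need five times the loading. We have similarly sized particles with the same gold surface, incubation and washes, so a modest difference is plausible, but fivefold is unlikely.

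Our best explanation is therefore plasmon-enhanced fluorescence from the better spectral match. The 670 nm triangles excite the attached dye more strongly and couple its emission out more effectively, while the 550 nm triangles offer less enhancement to offset quenching by the metal. We can report a fivefold difference in brightness per assembly. To turn that into an enhancement per molecule relative to free dye, we would also need the number of dyes per particle.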